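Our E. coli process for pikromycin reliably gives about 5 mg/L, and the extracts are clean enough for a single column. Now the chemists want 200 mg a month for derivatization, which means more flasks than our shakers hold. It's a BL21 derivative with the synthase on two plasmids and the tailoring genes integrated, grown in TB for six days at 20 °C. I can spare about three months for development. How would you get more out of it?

I'd first delete the host pathways competing with desosamine synthesis, and develop a fed-batch process alongside. Allowing for 65 to 70% recovery, you need about 300 mg in broth each month, or 60 L at today's titre. At 20 mg/L, two 8 L runs cover it. Either route could get you there, though titre rarely scales fully with biomass.

Adding sugar genes can collapse polyketide output, so better sugar supply may help even with no narbonolide left over. Compare your molar total of pikromycin, narbomycin and narbonolide with a matched strain lacking the tailoring genes, calibrating aglycone and glycosides separately. If yours is far lower, or narbonolide accumulates, inactivate rmlC, wecDE and vioAB where present. They drain TDP-4-keto-6-deoxy-D-glucose. Keep rmlA and rmlB, which make it. The gain is strain dependent, so check against the parent in triplicate, then try extra desosamine genes and desVII/desVIII on a compatible plasmid.

Also use the first month to establish a baseline in a borrowed 5 to 10 L vessel. Grow at 30 °C in a glycerol medium with yeast extract, at pH 7 and above 30% dissolved oxygen. Cool to 20 °C before inducing at an OD600 of about 10 to 20 with your usual IPTG concentration, then feed glycerol slowly enough to avoid acetate accumulation. If your strain relies on propionate, keep it around 10 to 20 mM. Sample daily for product, intermediates and retention of both plasmids, since a plateau on day four would let you shorten the cycle.

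In parallel, use flasks to test inducer level, precursor feeding and about 2% washed XAD-16 resin, which can simplify recovery even if titre doesn't rise. Narbomycin accumulation, likely as flux rises, calls for better aeration or more PikC and its redox partners. If neither intermediate accumulates and output matches the aglycone-only strain, work on precursor supply and synthase expression. I wouldn't rebuild the synthase on this schedule.

Combine the gains in month two, and reserve month three for two full runs including purification. Dense broth will be dirtier, so extract at pH 8.5 to 9 and add a quick, cold back-extraction into mildly acidic buffer to protect your single column.

If flasks still fall short and you can't get a fermenter, outsource a 100 to 200 L batch, which would supply roughly two to three months' material at the current titre. Keep the shakers producing meanwhile, so the chemists can start on small batches.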